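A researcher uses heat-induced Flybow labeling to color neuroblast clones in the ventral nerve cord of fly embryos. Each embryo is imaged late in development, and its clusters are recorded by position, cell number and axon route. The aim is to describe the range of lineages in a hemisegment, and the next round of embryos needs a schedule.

Color passes only to cells born after a precursor switches. Judging indirectly from recovered clones, switching happens once a neuroblast delaminates, often after its first division. It follows that one early shock undersamples late-delaminating neuroblasts, while one late shock misses much of each early lineage. You therefore need separate cohorts, one shocked at stages 5–8 for early neuroblasts and another at stage 11 for late ones. Check coverage by tallying lineages per cohort. It also follows that first-born cells often stay unswitched, so read clone sizes as lower bounds.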